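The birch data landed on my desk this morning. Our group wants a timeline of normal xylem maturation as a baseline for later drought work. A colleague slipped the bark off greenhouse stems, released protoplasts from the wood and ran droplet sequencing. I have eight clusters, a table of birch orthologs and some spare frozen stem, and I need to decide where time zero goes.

Ordinarily I'd put zero where WOX4, PXY and PIN1 peak, but with most initials lost to peeling, that peak may mark maturing rays. Their timeline would run backward, and in situ signal from rays threading the young wood would falsely reassure me.

So I'll laser-dissect birch rays, vessels and fibers for RNA-seq. Clusters matching them in both global correlation and upregulated genes become my finish lines, and only then will I look for beginnings. Evidence beyond the original poplar work is mixed, so I must check which reference, if any, that peak resembles.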